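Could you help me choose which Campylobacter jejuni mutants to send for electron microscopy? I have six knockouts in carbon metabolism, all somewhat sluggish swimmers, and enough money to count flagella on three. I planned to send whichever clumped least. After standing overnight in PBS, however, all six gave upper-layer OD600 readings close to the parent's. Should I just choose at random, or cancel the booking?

Keep the booking, and retest before choosing. Both PBS and plain broth can make partly impaired cells clump normally. Suspend each strain, including the parent, at OD600 1.0 in Mueller-Hinton broth with 0.002% Tween-20. Measure the top layer initially and after 24 undisturbed hours at room temperature, since differences can fade by 48 hours. Calculate 100 × (initial OD − later OD) / initial OD, and prioritize mutants that repeatedly score below the parent. Support for this medium comes from just one gene, so run PBS and plain broth alongside it, and don't assume the remaining mutants have normal flagella.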